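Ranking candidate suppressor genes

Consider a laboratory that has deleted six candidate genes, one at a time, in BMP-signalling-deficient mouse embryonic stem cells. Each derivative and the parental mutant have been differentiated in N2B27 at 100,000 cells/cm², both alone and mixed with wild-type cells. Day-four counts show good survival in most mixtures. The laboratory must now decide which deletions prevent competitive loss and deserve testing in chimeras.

A suppressor can be recognised only where the parental mutant is efficiently eliminated. Ranking these counts directly is unsafe because crowding itself can protect losers. Their death requires extracellular L-proline, which represses the ATF4 survival response, and dense cultures probably deplete it.

First repeat the parental assay at 10,000, 20,000 and 40,000 total cells/cm², with monocultures matched by total density. Keep the original density as a check, since laboratories have had mixed results with this trend. Renew a fixed volume of medium containing about 0.2 mM proline every day. Do not force death with an extra 0.5 mM, which also harms monocultures.

On days three and four, divide final by seeded mutant numbers to obtain expansions. Elimination equals 1 − (coculture expansion / monoculture expansion). Adopt the density that maximises it while monocultures stay healthy, and verify that day-three mutant ATF4 is high alone but low in mixtures.

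Only then retest the six deletions, ranking them by how far they reduce elimination relative to the parental mutant.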